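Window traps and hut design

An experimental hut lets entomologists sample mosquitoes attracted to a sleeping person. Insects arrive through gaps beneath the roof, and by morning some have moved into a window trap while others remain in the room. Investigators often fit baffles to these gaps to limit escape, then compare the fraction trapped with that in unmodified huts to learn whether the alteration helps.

That fraction can grow merely because the room holds fewer mosquitoes. Before explaining it, calculate baffled-to-open ratios for trap, room and total counts per hut-night, with confidence intervals, accounting for hut, sleeper and date. Diversion is plausible when trap numbers rise and the total is maintained. When room numbers fall and trap numbers do not rise, better capture has not been shown, and the baffles may be obstructing entry. Because the evidence is modest and differs between laboratories, examine which pattern your own huts produce.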